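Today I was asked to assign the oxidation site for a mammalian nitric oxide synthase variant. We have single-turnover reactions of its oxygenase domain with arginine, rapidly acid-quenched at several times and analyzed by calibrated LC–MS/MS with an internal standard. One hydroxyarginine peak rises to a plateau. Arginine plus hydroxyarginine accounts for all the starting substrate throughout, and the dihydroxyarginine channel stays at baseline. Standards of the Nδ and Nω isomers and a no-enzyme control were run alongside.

The dihydroxyarginine channel is empty at every time, and the mass balance closes without it. That fits a single turnover, which supplies enough reducing power for just one hydroxylation.

I would distrust a monohydroxy peak if the reaction also made Nδ,Nω-dihydroxyarginine. That compound can shed a hydroxyl without enzyme and leave an isomer that looks like an intermediate. In such a case I would let the protein-free samples stand and see what grew as it disappeared. Here, hydroxyarginine forms with no doubly hydroxylated precursor, so a week of reinjections would add nothing to the assignment. I can read the peak as a direct product and proceed normally.

1. I will check the no-enzyme control for hydroxyarginine from the substrate stock or background oxidation, and subtract any that is present.
2. I will use the two standards to choose fragments that distinguish Nδ from Nω hydroxylation. This step matters most, because the isomers have the same mass and can coelute.
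3. I will compare retention time and diagnostic fragment ratios with those of the standards, looking across the whole peak in case it contains both isomers.
4. I will normalize the areas to the internal standard and convert them to concentrations using each isomer's own calibration curve.
5. I will plot product formed and arginine consumed against time, then calculate the Nω fraction as [Nω]/([Nω] + [Nδ]). If one isomer is undetectable, I will use its detection limit to put a bound on the selectivity.

Nitric oxide synthase normally hydroxylates Nω directly, so that is what I expect, although the fragments must establish it for this variant. If they match, I will draw a solid arrow from arginine to Nω-hydroxyarginine and report that as the enzyme's oxidation site under single-turnover conditions.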